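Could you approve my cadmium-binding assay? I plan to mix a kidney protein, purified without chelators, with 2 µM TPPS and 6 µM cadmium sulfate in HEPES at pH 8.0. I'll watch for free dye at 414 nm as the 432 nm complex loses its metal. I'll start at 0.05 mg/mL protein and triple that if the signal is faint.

Stray EDTA faking a positive is the usual fear, but your purification uses none. I'm more interested in your fallback of adding more sample. When a sample interferes with detection, a bigger dose brings more interference. In rapid Nanopore sequencing, extra DNA extract can reportedly give a poorer library, possibly because a preservative in one elution buffer inhibits the reaction.

In your cuvette, the interference comes from the protein itself. Proteins can bind released TPPS and red-shift it until it resembles the cadmium complex. You could call a true binder inactive, and tripling the load would probably hide it further.

So make one change before running it. Let the 432 nm band form, then add SDS to 0.1%, which suppresses the dye–protein interaction. Scan cadmium-free TPPS with your highest protein load, with and without SDS, and proceed once the detergent holds the peak at 414 nm.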